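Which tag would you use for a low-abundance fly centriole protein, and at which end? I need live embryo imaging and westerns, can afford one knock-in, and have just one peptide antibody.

I'd use monomeric superfolder GFP at the C terminus, with a flexible linker of about ten residues. It folds reliably, and good GFP antibodies and nanobody beads spare you relying on your peptide antibody.

- Choose the N terminus if a targeting domain, such as PACT, is at the C terminus, or if isoforms end differently. A published rescuing fusion is the best guide.
- If either end would do, tag away from your antibody's peptide. Fusion can destroy a terminal epitope, even on a western, so check any missing band with anti-GFP.
- Choose mNeonGreen if brightness matters most, accepting fewer reagents and fly tools.

Image embryos from homozygous mothers, since the early protein is maternal, ideally on a spinning disc. For westerns, start with 20 to 50 early embryos per lane, and enrich on nanobody beads if the band is faint. Test the allele over a null or deficiency, checking coordination, male fertility and embryo hatching.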